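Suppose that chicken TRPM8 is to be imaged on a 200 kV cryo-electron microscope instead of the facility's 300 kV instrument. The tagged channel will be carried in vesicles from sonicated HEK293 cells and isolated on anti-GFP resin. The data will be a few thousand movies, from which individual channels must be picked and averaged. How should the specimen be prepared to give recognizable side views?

Begin with what a movie records. The electron beam passes through the channel, its membrane, the ice and everything else in that ice. Alignment requires the channel's weak signal to stand out from the rest. Affinity capture selects for a tag, which does not guarantee that this condition is met.

The next step rests on observation. These vesicles image with poor signal-to-noise after capture alone, and size exclusion greatly improves their contrast and distribution. The column may remove background material, or the added handling may give thinner ice, but neither explanation is proven. Since the improvement is made in the specimen, expect it to matter at 200 kV too.

Finally, vesicles are mostly too large to enter the pores of Superose 6, so the fraction to keep is the void.

Working cold, therefore, concentrate the eluate to 0.5 ml and spin it at 10,000g for 2 minutes. Run the supernatant on a Superose 6 Increase 10/300 in elution buffer and pool the void, typically at 8.5–9 ml. Reduce it to about 30 µl in a 100 kDa filter and freeze grids immediately.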